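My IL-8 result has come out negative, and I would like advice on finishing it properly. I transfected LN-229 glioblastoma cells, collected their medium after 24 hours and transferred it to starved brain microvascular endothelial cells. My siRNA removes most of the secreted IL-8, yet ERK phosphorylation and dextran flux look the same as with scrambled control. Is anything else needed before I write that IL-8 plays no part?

Yes, you need to establish that your assays had room to show a decrease. Glioblastoma medium can remain active even when diluted tens of times. At full strength, the IL-8 that escaped silencing may combine with Gro-α and VEGF to hold both readouts near maximum. Saturation is only a likely explanation, but you can test it directly.

First, prepare fresh media with additional independent siRNAs and confirm each by ELISA. Expose the endothelium to scrambled-control medium at full strength, 1:5, 1:20, 1:50 and 1:100, with knockdown medium in parallel. Extend the series if the control response has yet to decline.

Next, locate the point just under the plateau, still comfortably above background, separately for ERK and flux. Lock in those dilutions before starting independent replicates. I would look near 1:20, but this estimate derives from a single cell pairing, and cell density, volume and conditioning time all shift it. If your undiluted medium proves submaximal, keep it undiluted, and your negative result becomes more convincing.

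For the comparison, treat both media alike. A 1:20 dose in a 12-well plate is 50 µL of conditioned medium in 950 µL of serum-free medium, with proportional volumes for inserts. Warm it and substitute it for all the starvation medium. Harvest for phospho-ERK after 5 minutes, expecting a partial reduction at best. Measure flux of 1 mg/mL 40 kDa FITC-dextran after about an hour of treatment, without a long preincubation that might miss the brief junctional opening.

Finally, attempt rescue with recombinant IL-8 matched to the diluted control. Run a neutralising antibody too, and block CXCR2 with 200 nM SB225002 added 45 minutes earlier. Should receptor blockade outperform silencing, consider residual IL-8 or another CXCR2 ligand.

Keep your original result in the paper. If a difference emerges, state its dilution, and avoid claiming that IL-8 is required at full strength or within tumours.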